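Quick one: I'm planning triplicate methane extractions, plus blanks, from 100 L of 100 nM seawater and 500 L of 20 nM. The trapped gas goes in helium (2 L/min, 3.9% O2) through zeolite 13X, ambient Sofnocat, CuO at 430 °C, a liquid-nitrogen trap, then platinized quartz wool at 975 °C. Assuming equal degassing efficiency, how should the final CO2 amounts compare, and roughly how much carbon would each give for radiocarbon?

They should give the same amount, about 10 μmol of CO2 or 120 μg of carbon per extraction at full recovery. Both 100 L × 100 nM and 500 L × 20 nM come to 10 μmol of methane, and each molecule gives one CO2. Scale that by your recovery, so 80–90% would leave roughly 100–110 μg.

The step I'd think about is the cleanup, since any methane burned there would freeze out as CO2 in the liquid-nitrogen trap and be lost. But methane is much harder to oxidize than CO or the heavier hydrocarbons. Ambient Sofnocat won't touch it, and its reaction over CuO at 430 °C is slow, even with oxygen present. A substantial loss would need a hotter bed or far longer contact than an ordinary furnace tube gives at 2 L/min. Methane this dilute also passes through the cold trap without condensing, then burns at 975 °C with oxygen in large excess. Any slight loss would take about the same fraction from both samples, because they carry the same amount through the same line.

So plan on roughly 0.1 mg of carbon from each. That is enough for small-sample AMS, and you should give the facility that figure so they can match the size of their standards.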